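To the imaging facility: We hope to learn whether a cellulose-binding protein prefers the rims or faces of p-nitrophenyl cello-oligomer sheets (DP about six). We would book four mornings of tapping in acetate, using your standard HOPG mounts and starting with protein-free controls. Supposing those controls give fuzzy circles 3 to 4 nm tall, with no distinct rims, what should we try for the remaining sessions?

Thanks for asking ahead. Your map relies on a particle keeping a recognisable form after landing on a foreign surface. That cannot be assumed for molecular assemblies, which surfaces probably either reorganise or sort by type.

Our HOPG is the surface in question, and soft circles with poor tracking are how this material looks on it. Their height is deceptively close to that of proper sheets. You could spend the week adjusting gains or remaking the cellulose and still be unable to assign a protein to rim or face.

Bring the same batch and we will switch to hydrophilic mica, where it gives rigid sheets about 4 nm thick. We need it a day early, at 4 mg/mL in water. We will air-dry 60 µL on a freshly cleaved square centimetre for 16 hours, rinse it, and rehydrate with 50 mM acetate, pH 5.0. We cannot vouch for dilute, never-dried adsorption, which is untested. Add your protein after we have found isolated sheets on the mica whose rims survive rescanning.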